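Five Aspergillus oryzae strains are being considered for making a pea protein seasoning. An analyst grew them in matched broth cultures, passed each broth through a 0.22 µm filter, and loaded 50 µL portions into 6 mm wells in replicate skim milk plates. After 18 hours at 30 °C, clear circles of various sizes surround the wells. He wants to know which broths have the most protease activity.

The 0.22 µm filter removed the hyphae and conidia, so these wells contain enzyme with no fungus to grow out of them.

To see why that matters, consider how a ring forms. Protease diffuses from a source of diameter C and digests the milk out to diameter H, leaving a visible width of (H − C)/2. When the source is a living A. oryzae colony, C increases too, and the mycelium can hide the entire clearing. That is the reason for growing colonies for 3 days at 30 °C and then holding them for 7 days at 4 °C, where C stays fixed while H slowly increases.

On these plates, C is already fixed at 6 mm. The width is therefore (H − 6)/2 in millimeters, and there is no growth for a cold hold to stop.

The analyst should measure now, average the replicate widths, and rank the broths. Width is not proportional to activity, so he should confirm close or important differences in a liquid assay at the pH and temperature of the seasoning process.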